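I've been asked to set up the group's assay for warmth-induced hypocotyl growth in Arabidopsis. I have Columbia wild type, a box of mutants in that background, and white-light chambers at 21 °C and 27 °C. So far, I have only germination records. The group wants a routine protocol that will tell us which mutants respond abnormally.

The natural starting point is moderate light to keep controls short, with plates warmed straight after stratification. But without long nights, I'd lose about half the response at 40 μmol m⁻² s⁻¹ compared with 10, and most of it at 100, because CRY1 masks it in young seedlings.

So I need to settle brightness, timing and photoperiod as one decision. For long days or constant light, I can run four days at 10. Alternatively, I can use 100, start everything cool for four days, and warm half for another four, which should give a very large response. With 8-hour days, a week at 150 can work from germination.

I'll take the dim option. I mustn't expect cry1 to overrespond there. Its percentage beats wild type's in the masked condition, but trails it in dim light or after a cool start.

Ten isn't a proven optimum, so I'll try both genotypes at several intensities and compare short with long days. I'll record absolute lengths and 100 × (warm mean − cool mean)/cool mean, with three biological replicates of at least 30 seedlings per group.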